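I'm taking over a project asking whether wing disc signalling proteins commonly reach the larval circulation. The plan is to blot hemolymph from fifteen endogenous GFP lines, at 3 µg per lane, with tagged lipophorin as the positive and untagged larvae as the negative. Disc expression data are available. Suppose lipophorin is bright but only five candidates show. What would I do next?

I'd be tempted to explain the ten blanks biologically, yet I would only have shown that the method finds something enormous. Success on the easiest target leaves the failure rate on ordinary ones unmeasured, and those failures look exactly like absence. Lipophorin is plentiful, while signalling proteins are often scarce and cleaved. Background and tag loss probably help explain why these blots can miss half or more of circulating proteins. I could end up calling a common behaviour unusual.

My next experiment would therefore use at least five established circulating proteins with similar endogenous tags, matched to my candidates in abundance, size and processing. I'd run everything together, add an intracellular GFP line for leakage, and score by one rule, counting the controls that fail. If only a third to a half of them appeared, five of fifteen would fit with most candidates circulating. If nearly all appeared, my blanks would carry more weight.

I wouldn't dismiss a blank candidate because its gene is highly expressed, as transcripts aren't known to predict detection. For important ones I'd try enrichment, or tagged overexpression in the disc, which could show only that the protein can enter circulation.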